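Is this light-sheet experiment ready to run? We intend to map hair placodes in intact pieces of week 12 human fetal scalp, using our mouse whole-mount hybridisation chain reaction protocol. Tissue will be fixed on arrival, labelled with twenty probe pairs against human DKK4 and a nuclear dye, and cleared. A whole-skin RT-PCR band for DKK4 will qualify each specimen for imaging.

**Best answer:** Your map depends on a single marker moved between species, backed only by a test of presence. Equivalent structures can express different genes, and endpoint amplification detects amounts far too small to image. A specimen could thus pass your PCR, look empty, and be wrongly scored as lacking placodes.

For reasons unknown, DKK4 is essentially undetectable in sections of uncultured human fetal skin, even when RT-PCR is positive. I suspect that whole mounts will be no different, so make two changes before using the tissue.

Put EDAR or SHH in another channel and map from that. Also process explants cultured for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, plus vehicle controls. Stimulation should clearly raise the signal. Only if it does can you call DKK4 below detection in blank native placodes.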